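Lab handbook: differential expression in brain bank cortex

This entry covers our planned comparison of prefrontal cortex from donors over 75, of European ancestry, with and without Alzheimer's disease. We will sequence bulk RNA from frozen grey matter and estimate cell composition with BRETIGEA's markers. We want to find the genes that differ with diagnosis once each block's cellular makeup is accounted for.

In aged cortex, BRETIGEA's oligodendrocyte progenitor (OPC) markers hardly vary together. Their median pairwise correlation is about 0.1, whereas the other types reach about 0.4–0.8.

1. Start with covariates for neurons, astrocytes, oligodendrocytes, microglia and endothelial cells only. The software also returns a normal-looking OPC score, but it shifts with the markers chosen. Omitting it leaves real OPC changes unmodelled, and has not been shown to improve gene lists.
2. Before adding OPCs, calculate the median pairwise Pearson correlation of each type's top 100 markers, because a useful score needs a shared signal. Repeat with expression-matched random genes to measure the background.
3. Estimate composition 100 times, each time drawing 25 of each type's top 250 markers at random. Correlate the estimates between draws to see how much gene choice matters.
4. Require OPC marker correlations of roughly 0.4, well above background, and stability like that of the other types, since a covariate should be reproducible. If either requirement is missed, fit the five-type model.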